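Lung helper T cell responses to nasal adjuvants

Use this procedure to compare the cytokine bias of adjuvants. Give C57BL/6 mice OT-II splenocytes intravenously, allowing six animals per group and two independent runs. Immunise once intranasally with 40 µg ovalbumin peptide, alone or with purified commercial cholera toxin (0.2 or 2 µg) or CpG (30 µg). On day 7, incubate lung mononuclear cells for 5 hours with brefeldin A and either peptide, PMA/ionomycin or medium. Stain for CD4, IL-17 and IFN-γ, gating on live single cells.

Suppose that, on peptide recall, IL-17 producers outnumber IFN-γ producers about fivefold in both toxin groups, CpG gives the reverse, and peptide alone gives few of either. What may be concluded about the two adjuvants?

The IL-17 bias is the same across a tenfold range of toxin, down to only 0.2 µg. This bears on endotoxin, which can accompany bacterial proteins and can favour Th17 responses in the airway. Even a generous assumption of 0.1% contamination by mass would deliver only about 0.2 ng at the lower dose, far below the roughly 100 ng to micrograms ordinarily used as an airway adjuvant. Cholera toxin is itself a potent mucosal adjuvant at these doses, so contamination of a purified preparation is not a credible explanation.

Conclude that, given intranasally with this peptide, cholera toxin biases the lung CD4 response towards Th17, whereas CpG biases it towards Th1. Peptide recall, read against the medium control, shows that the responding cells are antigen-specific, and the weak response to peptide alone shows that both responses depend on the adjuvant. Report the frequencies and numbers of IL-17 and IFN-γ producers at day 7 for each run, using PMA/ionomycin as a measure of overall cytokine capacity.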